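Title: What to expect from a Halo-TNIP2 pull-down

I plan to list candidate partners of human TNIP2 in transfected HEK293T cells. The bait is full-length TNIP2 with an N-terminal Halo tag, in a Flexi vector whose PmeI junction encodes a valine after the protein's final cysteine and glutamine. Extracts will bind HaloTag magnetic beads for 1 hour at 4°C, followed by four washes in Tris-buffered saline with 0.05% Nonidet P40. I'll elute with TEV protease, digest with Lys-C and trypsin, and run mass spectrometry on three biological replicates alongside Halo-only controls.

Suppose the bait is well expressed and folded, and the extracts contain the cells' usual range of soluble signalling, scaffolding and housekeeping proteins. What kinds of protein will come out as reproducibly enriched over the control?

The obvious expectation is TNIP2 with its signalling partners: NF-κB proteins, particularly p105/NFKB1 and associated Rel subunits, and, where abundant enough, TPL2, A20 and ubiquitin-linked components such as NEMO. Most housekeeping proteins that stick to the beads or tag should cancel against the Halo-only control.

What could undo this is the added valine. One residue would rarely matter to folding, but with the tag at the N-terminus, the bait now ends in Cys-Gln-Val with a free carboxylate. PDZ domains recognise the last few residues of a protein and strongly favour a hydrophobic final residue such as valine. Native TNIP2, ending in glutamine, lacks that anchor. Your extract contains many PDZ proteins, and abundant bait concentrated on beads can retain modest binders through mild washes. The Halo-only control lacks this particular tail, while TEV releases anything bound to it, so these proteins would look specific in all three replicates.

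I therefore expect a mixed list, with real NF-κB pathway partners alongside one or more PDZ proteins, and their companions, captured by the artificial terminus. Which PDZ proteins bind cannot be confidently predicted from three residues. Put a stop codon directly after the native glutamine and compare the two baits. Hits that disappear with the valine are cloning artefacts, and those that persist are your candidate TNIP2 partners.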